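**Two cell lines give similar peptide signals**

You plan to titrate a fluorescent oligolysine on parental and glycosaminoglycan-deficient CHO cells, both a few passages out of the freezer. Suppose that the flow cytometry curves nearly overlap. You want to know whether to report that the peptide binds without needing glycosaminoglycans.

**Possible cause:** Even young mutant stocks can contain heparan sulfate-positive cells and turn mostly positive within weeks, concealing real dependence.

**Check:** Take both lines at the titration's passage and rest them for an hour after trypsin. Label them with anti-heparan sulfate antibody and a viability dye, alongside a secondary-only control. On the cytometer, the parent should be positive and the entire live mutant population negative.

**Action:** If the mutant shows a positive subpopulation, withhold the conclusion. Repeat the titration with a negative subclone or a verified replacement stock.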